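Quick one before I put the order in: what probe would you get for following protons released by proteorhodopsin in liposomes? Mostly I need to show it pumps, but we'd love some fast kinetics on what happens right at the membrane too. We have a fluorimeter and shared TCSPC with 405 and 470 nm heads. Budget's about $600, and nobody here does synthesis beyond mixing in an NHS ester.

Get pyranine (HPTS) to show pumping, plus fluorescein-DHPE for the membrane surface. Trapped pyranine follows the pH inside but is a poor reporter of surface proton transfer, which calls for a tethered probe. Neither needs synthesis, and small packs of both should fit within $600, but buy pyranine first if prices are tight.

Trap 0.5 to 1 mM pyranine in about 1 mM buffer with 100 mM KCl, and remove outside dye by gel filtration. Work near pH 8, since green proteorhodopsin pumps poorly at acidic pH. Follow 510 nm emission with 405 and 455 nm excitation while illuminating with a green LED, reading between light pulses if it leaks into the detector. Add about 100 nM valinomycin to stop voltage buildup from stalling the pump, and run CCCP and protein-free controls. A weak signal may mean mixed protein orientation.

Use fluorescein-DHPE at about 0.5 mol% in a separate batch, because the emissions overlap. It suits your 470 nm head, but calibrate it in your own lipids, as surface charge shifts its pKa.

Ordinary TCSPC decays won't give you pumping kinetics, because they cover nanoseconds and the photocycle takes microseconds to tens of milliseconds or longer. You need a short green flash synchronised to intensity recording, so ask whether the TCSPC electronics offer time tagging or multichannel scaling. If you can't arrange that, just order the pyranine for now.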